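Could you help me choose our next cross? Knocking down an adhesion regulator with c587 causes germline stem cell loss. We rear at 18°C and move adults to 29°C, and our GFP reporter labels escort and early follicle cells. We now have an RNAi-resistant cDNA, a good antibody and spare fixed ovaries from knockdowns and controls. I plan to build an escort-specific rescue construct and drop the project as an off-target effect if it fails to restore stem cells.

Stain those spare ovaries before cloning. Expect c587 RNAi to reach cap cells too, despite cool rearing, since silencing can occur without visible GFP. Escort-only rescue could therefore fail for a genuine target.

Identify cap cells anatomically and divide their background-subtracted signal by that of control cap cells. Check directly, because the evidence covers few proteins. If they are depleted, plan rescue in cap cells, escort cells and both, verifying each by staining. For the off-target question, express the resistant cDNA with c587 itself and confirm where protein returns.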